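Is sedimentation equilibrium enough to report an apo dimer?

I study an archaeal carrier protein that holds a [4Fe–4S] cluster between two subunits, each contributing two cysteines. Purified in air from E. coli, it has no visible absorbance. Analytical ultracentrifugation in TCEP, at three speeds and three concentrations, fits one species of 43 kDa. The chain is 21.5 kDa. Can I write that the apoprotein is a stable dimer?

Not yet. The centrifuge weighs the particle without revealing what joins its halves. Zinc or another stray metal can link the vacant cluster cysteines, adding no color and almost no mass. TCEP only rules out disulfides.

Run three more samples.

1. Incubate protein overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0. Exchange it into degassed reducing buffer, since the chelator absorbs UV, and spin it beside equally concentrated untreated protein. A fall toward 21.5 kDa implicates a metal bridge.
2. Replace the bridging cysteines with alanine and confirm folding by circular dichroism. Monomer with and without chelation locates the bridge.
3. Reconstitute chelator-free wild type anaerobically overnight with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide. Desalt and size promptly by anaerobic gel filtration, because the cluster may not outlast an equilibrium run. Look for colored dimer, which the mutant should not form.

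If all three agree, report a monomer that dimerizes on cluster binding. A dimer surviving both mutation and verified metal removal probably has a real interface. Evidence for this artifact is limited, so measure metals before and after stripping.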